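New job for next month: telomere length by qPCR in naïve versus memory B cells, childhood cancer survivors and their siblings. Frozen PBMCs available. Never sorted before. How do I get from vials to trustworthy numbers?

I'd have your flow core sort both subsets, then measure the telomere to single-copy gene ratio (T/S) by monochrome multiplex qPCR. Book now and rehearse everything on spare PBMCs.

1. Process each survivor and sibling together, blinded, from thaw to plate. Check for rituximab and transplant history, since after an allograft you would be measuring the donor's telomeres.
2. Thaw about 10 million PBMCs quickly into warm medium with DNase. Expect very roughly 100,000 to 300,000 sorted naïve cells and 30,000 to 100,000 memory cells, sometimes fewer in survivors.
3. Stain for 25 minutes on ice with titrated CD19, IgD, CD27, CD10, CD38, a CD3/CD14 dump and viability dye, then filter. Bring single-stain controls and a CD27 fluorescence-minus-one control.
4. From live, single, dump-negative CD19+ cells, sort naïve as IgD+ CD27− CD10− and memory as CD27+, excluding CD38-bright plasmablasts. Aim for 50,000 each and confirm purity above 95%.
5. Extract everything with one micro-column kit, because extraction method shifts T/S. Quantify by fluorescence, expecting at most 300 ng from 50,000 cells.
6. Follow Cawthon's 2009 multiplex method, with triplicates at a constant input of around 5 to 10 ng. Each plate needs a standard curve from one reference DNA, a water blank and two or three control DNAs. Aim for 90 to 110% efficiency, and repeat triplicates with a T/S CV above 10%.
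7. Repeat on another day with well positions changed, and report the intraclass correlation. Analyse with age and sex as covariates, accounting for family and repeated measures per person.

Memory B cells can have telomeres as long as or longer than naïve cells because germinal centres express telomerase, so don't treat that as assay failure. Sorted naïve cells are usually fairly clean, but your purity check can't see CD27-dim memory cells, whose share is uncertain and may vary between groups. If naïve T/S differs in survivors, check by IGH sequencing of leftover DNA that both groups' naïve fractions are essentially unmutated.

If sorter access is limited, magnetic kits work at lower purity. If you have only a few dozen pairs, consider flow-FISH with an experienced lab, since qPCR noise can hide a modest difference.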